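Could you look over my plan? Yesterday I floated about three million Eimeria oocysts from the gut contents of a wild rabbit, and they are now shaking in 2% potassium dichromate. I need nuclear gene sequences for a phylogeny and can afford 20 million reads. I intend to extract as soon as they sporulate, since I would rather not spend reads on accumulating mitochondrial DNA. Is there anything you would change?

A library made that soon could leave most of your genes apparently missing, because its reads may be nearly all rabbit and bacterial. Such DNA seems to persist through cleaning and break down only over weeks, so the end of sporulation is much too early.

Leave your suspension shaking at about 21°C until five weeks after collection, and keep it out of the freezer. That could give you around ten times the depth you would get on your present schedule. Mitochondria are no reason to hurry. Each oocyst goes from two nuclear genomes to eight as it sporulates, which keeps organelles to several percent of parasite DNA.

Five weeks is a provisional figure borrowed from a chicken species. Follow your own batch with weekly qPCR, and proceed when nuclear copies per nanogram stop climbing. Then wash, bead-beat and extract.

Assuming a similar genome size, three million sporulated oocysts hold about 1.5 µg of DNA. Much more suggests remaining contamination, so check the mapped fraction in a shallow run before spending your budget.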